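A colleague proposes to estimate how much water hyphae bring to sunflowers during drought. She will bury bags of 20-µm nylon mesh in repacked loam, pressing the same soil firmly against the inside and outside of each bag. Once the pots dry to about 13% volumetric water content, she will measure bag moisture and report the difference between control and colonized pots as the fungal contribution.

Firm packing does not ensure free flow. In drying loam the mesh itself holds water back, so the fungal contribution may amount to replacing flow that the bag interrupted.

She should add replicate fungus-free cores with and without mesh at mid-height, dried at similar evaporation rates, with tensiometers 1.25 cm above and below. A greater potential difference with mesh identifies a barrier. The lower readings and retention curve then predict bag moisture for both cases at each treatment's pot moisture. I recommend proceeding, provided that any barrier leads her to report against both predictions or restrict her claim to this apparatus.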